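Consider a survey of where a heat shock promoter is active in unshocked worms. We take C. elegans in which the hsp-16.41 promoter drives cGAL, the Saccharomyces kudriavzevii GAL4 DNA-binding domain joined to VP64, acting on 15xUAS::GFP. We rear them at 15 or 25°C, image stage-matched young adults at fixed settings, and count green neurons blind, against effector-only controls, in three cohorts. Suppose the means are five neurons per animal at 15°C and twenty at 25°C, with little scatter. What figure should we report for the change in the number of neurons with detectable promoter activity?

Let's draw the chain: the promoter makes cGAL, cGAL drives GFP, and we count cells above a detection threshold. If the middle step worked much better in the warm, we could see more green neurons with no change at the promoter. Our effector-only controls wouldn't reveal that, because they lack the driver.

That would be a serious concern with the usual Saccharomyces cerevisiae GAL4, which performs poorly at low temperatures. But our DNA-binding domain comes from S. kudriavzevii, a cold-tolerant yeast, and was chosen for cGAL because it works well across 15 to 25°C. To explain our result, the system would have to lose enough output at 15°C to hide three quarters of the active neurons. A little residual temperature dependence might move a few borderline cells, but a loss that large is unlikely.

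We should also ask whether the extra cells reflect leak from the UAS reporter or a difference in developmental stage. Effector-only animals address the first, and stage matching addresses the second. Meanwhile, more basal activity from a heat shock promoter at 25°C makes good biological sense.

So, with the effector-only controls essentially dark, we report a fourfold increase in neurons with detectable promoter activity, from five to twenty, or fifteen more per animal at 25°C. We need no temperature correction for cGAL. The figure describes the number of detectable neurons at our settings and does not measure transcription per neuron.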